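Ranolazine at 30 µM lengthens the electrical impulse of a mouse heart cell, although it blocks a sodium current whose loss should shorten it. It probably affects other currents too, still unidentified. What I take from this reading is that a drug can hit its target perfectly well while the readout reports several actions added together.

Now for next week's job.

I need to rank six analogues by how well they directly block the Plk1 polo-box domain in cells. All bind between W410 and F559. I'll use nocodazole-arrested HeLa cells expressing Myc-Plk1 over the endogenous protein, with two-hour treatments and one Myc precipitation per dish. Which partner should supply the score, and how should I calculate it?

My band, like the impulse, has more than one input. Domain blockade matches the sodium current, and partner phosphorylation matches the other currents. In my case the two would pull together. BubR1 and other Cdk1-primed partners can drop by a third to over half with no competition, even in nocodazole plus okadaic acid, probably because Plk1 helps keep Cdk1 active. I could end up promoting whichever analogue most erodes priming. The evidence is thin and other labs' findings conflict, so I'll check each compound.

The heart researchers can switch to a more selective drug, but selectivity wouldn't remove feedback from my own target. I'll change the reporter to self-primed PBIP1/CENP-U. My score will be 1 − F, where F is phospho-PBIP1 per bait relative to vehicle. Each analogue also gets a run with F559D bait, once I've verified resistance and peptide binding in vitro. There F should stay near 1, and a fall would flag indirect loss. If shifted PBIP1 declines in the input, I'll shorten treatment before ranking anything.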